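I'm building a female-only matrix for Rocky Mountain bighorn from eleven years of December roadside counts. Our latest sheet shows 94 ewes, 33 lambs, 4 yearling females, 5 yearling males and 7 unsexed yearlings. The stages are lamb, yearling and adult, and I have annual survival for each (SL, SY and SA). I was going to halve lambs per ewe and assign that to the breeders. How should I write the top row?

Your ewe totals may hide varying numbers of yearlings of both sexes, despite the separate columns, so your plan risks underpredicting lambs. You can't prove that from these sheets, but look for fewer yearlings than earlier lamb counts and survival predict.

Put every yearling into each year's denominator. Your latest ratio becomes R = 33/110 = 0.30.

Using next December's R, write [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA].

Keep that first entry. Those lambs become nonbreeding yearlings, and counting them twice restores both sexes to match your denominator, provided you encounter the sexes about equally.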